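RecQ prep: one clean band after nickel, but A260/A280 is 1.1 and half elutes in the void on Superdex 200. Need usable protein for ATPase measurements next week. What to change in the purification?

Your RecQ is most likely carrying nucleic acid, which would explain both the ratio (pure protein is about 0.6) and the void peak. I would add a high-salt wash and a heparin column, since leftover DNA will inflate the basal ATPase rate and mask DNA stimulation.

1. Lyse in 50 mM Tris pH 8, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP with protease inhibitors, and sonicate well. If you use Benzonase, digest first at about 150 mM salt with 2 mM magnesium, because high salt inhibits it.

2. Wash the loaded nickel resin with 1 M NaCl for about 20 column volumes, until A260 is flat. Return to 300 mM NaCl and elute with 250 mM imidazole.

3. Dilute to 100 to 150 mM NaCl just before loading onto heparin, then run a gradient to 1 M over 20 column volumes. Pool fractions with a ratio near 0.6.

4. Run the Superdex in 300 mM NaCl with glycerol and TCEP, and keep only the included peak. Flash-freeze small aliquots.

Before growing more cells, check the ratio of each Superdex peak and rerun some nickel eluate in 1 M NaCl. If protein moves out of the void, you can probably rescue this prep with steps 2 to 4 after removing the imidazole. If the void persists with a low ratio, it is aggregate, so discard it and express at 16 to 18°C overnight with 0.1 to 0.2 mM IPTG. Your included peak may already be usable if its ratio is near 0.6.

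If nucleic acid survives heparin, precipitate it from the lysate with about 0.1% polyethyleneimine at 0.5 to 1 M NaCl, testing a small sample first. Follow with ammonium sulfate precipitation to remove the polymer before nickel.

Finally, measure ATPase with and without ssDNA across the peak. Activity should track RecQ and be strongly DNA-dependent. Use Bradford for any fraction whose ratio is still high.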